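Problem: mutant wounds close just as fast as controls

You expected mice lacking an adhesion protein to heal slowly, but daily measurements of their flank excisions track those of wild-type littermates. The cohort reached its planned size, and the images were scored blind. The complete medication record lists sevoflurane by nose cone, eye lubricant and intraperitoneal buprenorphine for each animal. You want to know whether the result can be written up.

First, read the medication record for anything injected at the wound. Matching curves can mislead when the site was infiltrated with bupivacaine, which can retard closure for days and remove a true genotype difference while leaving the last day of healing unchanged. Reports on this conflict, so anyone using it should check against concurrent saline groups.

Your record shows an inhaled general anaesthetic and a systemic opioid. No local anaesthetic was given, so that concern does not apply and no extra saline groups are needed. Proceed with the ordinary analysis.

1. Obtain f(t) by dividing each day's wound area by the area on day 0. This allows for differences in starting size.
2. Add up [f(t) + f(t+1)]/2 over successive days to get the area under the curve. Do this for the whole course and separately for days 0–5, because a brief delay may disappear before closure.
3. Average the wounds within each animal if there are several. Your sample size is the number of mice.
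4. Estimate the mutant minus wild-type difference and its 95% confidence interval, for example by Welch's method.
5. Compare that interval with the smallest delay that would matter biologically. If it excludes such a delay, you have an informative negative result. If it includes both zero and such a delay, say that the estimate is imprecise.
6. Confirm that wild types of your strain express the protein in skin. Test a second background before making a general claim, because a deletion can matter in one strain and not another. A rescue experiment is needed only if a deficit emerges.
7. Write up the result, stating the strain, sex and drugs used. Include buprenorphine, as systemic analgesics may influence repair.

If the analysis agrees with the plots, report that no effect of the deletion on closure was detected in this model.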